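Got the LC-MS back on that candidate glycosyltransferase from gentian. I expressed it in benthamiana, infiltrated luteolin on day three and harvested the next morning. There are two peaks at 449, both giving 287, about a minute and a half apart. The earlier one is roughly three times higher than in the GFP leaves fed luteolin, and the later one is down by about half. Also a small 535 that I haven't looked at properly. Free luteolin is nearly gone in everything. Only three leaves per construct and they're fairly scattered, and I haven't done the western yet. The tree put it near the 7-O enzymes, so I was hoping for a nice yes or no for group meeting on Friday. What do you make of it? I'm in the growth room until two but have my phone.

It looks promising for 7-O activity, but I'd call it a probable yes for now. Both peaks fit luteolin hexosides, and the 7-O-glucoside normally elutes before the 4'- and 3'-O-glucosides on C18. Benthamiana glucosylates luteolin itself, so one rising as the other falls is what you'd expect if your enzyme competes for limited substrate. The 535 fits a malonylated hexoside. Check that it gives 287, as it may hold some of your product.

Before Friday, plot the early peak as a fraction of both 449 peaks for each leaf, which cancels much of the variation in feeding. If all three sit above all three GFP leaves, that's worth showing. Then spike an extract with luteolin 7-O-glucoside, if you can borrow some, since fragmentation alone won't reliably give the position. The western can wait.

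Next time, put candidate and GFP on opposite halves of six leaves and harvest two to six hours after feeding, while there should still be substrate left. If the background stays troublesome, assay purified recombinant enzyme with UDP-glucose and luteolin.

For the slide, I'd say, "The candidate shifts luteolin towards a putative 7-O-glucoside in a first experiment with three leaves."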